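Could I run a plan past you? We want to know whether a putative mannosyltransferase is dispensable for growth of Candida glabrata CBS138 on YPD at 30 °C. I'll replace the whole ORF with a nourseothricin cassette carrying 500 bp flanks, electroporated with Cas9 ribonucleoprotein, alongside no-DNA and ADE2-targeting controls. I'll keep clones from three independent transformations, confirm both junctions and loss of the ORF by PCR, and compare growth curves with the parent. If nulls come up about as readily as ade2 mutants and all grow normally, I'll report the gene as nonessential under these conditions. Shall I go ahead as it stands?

The main thing to consider is whether you could recover healthy, apparently deleted clones even though the gene is needed. C. glabrata readily joins DNA ends without homology, so some cassettes may land elsewhere and confer resistance while leaving the target intact. Your two junction PCRs exclude those clones. CBS138 is haploid, but it can duplicate chromosome segments, and an excised fragment could conceivably reinsert. A surviving copy would still amplify with primers inside the ORF, so your test for its loss covers that too.

A suppressor could also disguise a requirement for the gene. However, suppressors arising during the experiment should make nulls rare or uneven in growth. Recovering them about as readily as ade2 mutants, from three separate transformations and all growing normally, would make that explanation very strained. Guide efficiency differs between loci, so the comparison is approximate, but that would mainly complicate a failure to obtain nulls.

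Might inherited enzyme or already mannosylated wall proteins keep the cells going? They could for a few divisions, but forming a colony takes around twenty generations, diluting the original material about a millionfold before your growth curves even begin. The Cas9 ribonucleoprotein disappears along the way as well, so there is no continuing nuclease expression to distort the comparison with the parent.

Finally, mannosyltransferases often belong to families with overlapping activities, and a null can grow well while having altered mannan or sensitivity to heat and wall stress. That would matter if you were claiming the gene has no function. You are asking only whether cells need it on YPD at 30 °C, and a gene whose loss is covered by a paralogue is still dispensable there. Complementation would add little, since there would be no growth defect to restore.

Yes, go ahead as it stands. If the results come out as you describe, you can report the gene as nonessential under those conditions, and I would have very little doubt about the conclusion.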